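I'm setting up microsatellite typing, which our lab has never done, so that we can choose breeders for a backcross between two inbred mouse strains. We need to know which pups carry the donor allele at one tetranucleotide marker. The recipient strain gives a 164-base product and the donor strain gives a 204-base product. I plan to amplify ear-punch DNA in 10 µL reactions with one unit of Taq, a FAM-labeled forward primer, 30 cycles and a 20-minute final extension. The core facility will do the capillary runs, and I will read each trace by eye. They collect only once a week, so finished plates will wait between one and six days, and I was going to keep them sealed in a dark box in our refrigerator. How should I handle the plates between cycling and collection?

What could six days in a refrigerator do to these products? Short double-stranded DNA is stable in PCR buffer at 4°C for much longer than that. Ear punches can bring in nucleases, but extraction and thirty rounds of heating should leave little activity.

Will the label fade? FAM is sensitive to light, which the dark box takes care of. Its fluorescence also drops in acid, but PCR buffer is mildly alkaline, and the signal is read in the capillary's own buffer anyway.

Could the surviving Taq alter the products while they wait? It can add an untemplated A, and might continue slowly in the cold. However, the 20-minute final extension should already have pushed that close to completion. Even if it had not, the shift is one base, while the alleles differ by 204 − 164 = 40 bases. Neither that nor a stutter peak four bases short could make me mistake one allele for the other.

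Could storage hide the donor peak? The longer allele may amplify somewhat less well, but that happens during cycling, and I see no reason for refrigeration to remove it selectively. Every backcross pup also carries a recipient allele, so a failed well would appear blank and would not be mistaken for a noncarrier.

What about losing a volume as small as 10 µL? The plates are sealed and cold, so evaporation should be slight, and any condensation stays within its own well.

Is there any reason to change the plan, then? I find none. I would keep the plates sealed in the dark box in the refrigerator until collection, just as you propose. I am very confident that plates held for one day or six will give the same calls, with a peak near 164 in every pup and another near 204 in carriers.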